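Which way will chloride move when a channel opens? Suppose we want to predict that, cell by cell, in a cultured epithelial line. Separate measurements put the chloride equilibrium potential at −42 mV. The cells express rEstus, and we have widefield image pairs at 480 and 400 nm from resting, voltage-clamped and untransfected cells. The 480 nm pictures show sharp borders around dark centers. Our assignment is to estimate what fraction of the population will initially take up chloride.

The answer depends on the sign of V − ECl, and that sign can depend on which pixels you average. A center that is dark at 480 nm may conceal sensor-filled compartments that light up at 400 nm. They are deaf to the surface voltage, yet they pull the ratio down just as depolarization does. With about a tenth extra at 400 nm, a cell at −50 mV reads near −40 mV. You would predict chloride entry when it will actually leave.

Could you subtract the untransfected cells? They have autofluorescence but no internal sensor. Could calibration fix it? It handles the average burden, while each cell carries its own.

Here is what you do. First, throw away the opening second of illumination, when the sensor is still photoswitching. Second, and this matters most, follow each border in the 480 nm picture with a ribbon no wider than the border itself. Third, view that ribbon at 400 nm and remove parts that brush against bright inclusions or have poorly localized sensor.

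Fourth, use the surviving pixels for both wavelengths: R = (mean F480 − background480)/(mean F400 − background400). The denominator is small, so get its background right.

Fifth, put the clamped cells through the same selection, with unchanged optics and buffered pH, and fit R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)]. Their curves should lie nearly on top of one another. Sixth, solve V = Vhalf − k·ln[ΔR/(Rmax − R) − 1], distrusting the flat ends.

We have only qualitative grounds for this selection, from HEK293T cells, so test it in your epithelium. Examine both images, and tighten the ribbon if taking in cytoplasm reduces R. Confirm that 1 µM gramicidin brings cells close to zero, and search very positive ones for inclusions.

Now count the cells above −42 mV, leaving borderline cases undecided. Those are the ones predicted to gain chloride.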